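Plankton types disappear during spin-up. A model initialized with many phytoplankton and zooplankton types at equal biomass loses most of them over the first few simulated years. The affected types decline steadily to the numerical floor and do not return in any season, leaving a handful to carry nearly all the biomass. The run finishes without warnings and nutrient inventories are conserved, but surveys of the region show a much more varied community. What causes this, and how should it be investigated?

The likeliest cause is competitive exclusion. Types sharing a few resources and grazers cannot all persist unless something favours them when rare, so small fitness differences compound while mass stays conserved. Surveys also include immigrants and niches the model may lack.

Start by saving each type's growth, grazing, mortality and transport per unit biomass, averaged over a year while it is rare but above the floor. Compare losers with survivors, then test these causes in order, ideally in a cheap water column setup.

1. Grazing does not penalise the winners. With fixed prey preferences, rare types get no refuge of their own. If their grazing loss per unit biomass stays high as they decline, try prey switching (an exponent of 2 is usual) or more specialised grazers. This is the most useful first experiment. Reducing grazing at low total food also helps, but in size-structured models, giving every grazer the same refuge can overprotect tiny cells and leave diatoms scarce despite plausible chlorophyll. If you see that, try subtracting a threshold of 0.012 V^0.27 mmol C/m³ (V is grazer volume in µm³) from each grazer's preference-weighted food, stopping at zero. This scaling is uncertain and can cost zooplankton types, so check both communities.

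2. Traits lack trade-offs. Plot growth against nutrients, light and temperature. If a few types win everywhere, check units and size scaling, and make fast growth cost something, such as nutrient affinity or grazing resistance.

3. Some types cannot survive even without competitors. Run each lost phytoplankton type alone, and each lost grazer with its prey. Failure points to excessive mortality, unsuitable parameters or a faulty feeding matrix. Fix phytoplankton first, since grazers follow their food.

4. The environment offers too few niches. Compare seasonal mixing and nutrients with observations, and correct any biases. If the losses coincide with early nutrient drift, reseed all types into the spun-up state. Those that now persist were casualties of the initial adjustment.

5. Immigration is missing. If the real populations arrive by currents or from resting stages, supply them at the boundaries or add a small seed source, accounting for the added mass.

Confirm any fix by checking that each type can increase from low abundance. Before tuning, group the surveys into your model's types and compare biomass, because a long species list can hide dominance by a few groups. If you only need bulk production and nutrient cycling, a handful of survivors may suffice.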